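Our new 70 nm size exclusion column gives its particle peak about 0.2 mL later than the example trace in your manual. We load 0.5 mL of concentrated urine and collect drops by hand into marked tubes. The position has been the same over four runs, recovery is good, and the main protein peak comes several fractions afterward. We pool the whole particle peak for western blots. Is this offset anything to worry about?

No, that offset is nothing to worry about. A stable peak position, good recovery and clear separation from the protein peak show that the column is working properly.

An example trace is only a guide, and 0.2 mL amounts to a handful of drops. Small differences in column packing, the marks on your tubes or the point at which you start counting volume can easily account for it.

Set your collection window from your own four runs and keep pooling the whole particle peak for westerns. Keep the load at 0.5 mL and start counting at the same point each time. If a collection volume is written into your protocol from the manual, update it so that nobody cuts off the end of the peak.

I'd only investigate if the peak began drifting, recovery fell, flow slowed noticeably or protein started to overlap the particle fractions. In that case, clean and re-equilibrate the column as directed and check the bed for air or cracks. As things stand, you can carry on with your blots.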